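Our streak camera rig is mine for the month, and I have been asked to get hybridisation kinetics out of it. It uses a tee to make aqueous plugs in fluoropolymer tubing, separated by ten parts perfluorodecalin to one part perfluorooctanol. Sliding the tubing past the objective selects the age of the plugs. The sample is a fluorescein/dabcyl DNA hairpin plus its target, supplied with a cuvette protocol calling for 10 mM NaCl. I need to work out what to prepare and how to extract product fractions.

A plug in tubing is still a droplet wrapped in this oil. At low salt, its hairpin decay can depart from the cuvette decay even if salt does nothing in bulk, and a different detector cannot fix that. Copying the supplied recipe could therefore give me wrong product fractions.

So I will first make 25 mM Tris (pH 7.5), 150 mM NaCl and 0.2 mM MgCl2, use it for both aqueous lines, and begin with 1 µM hairpin. Target dissolved in plain water would dilute the salt at the tee.

Next come hairpin alone and preannealed duplex, each measured as plugs and in a cuvette. If we add a peptide later, I will repeat both with it, prediluting to prevent aggregates and verifying binding at this salt. I am looking for differences no larger than roughly 0.03 in fractional amplitudes, 10–20% in hairpin lifetimes and 3% in duplex lifetime. A joint fit should have reduced chi-squared under 1.1.

That comparison has the final say, because the evidence for 150 mM covers only one hairpin, dye pair and carrier. If it fails, I will step up the salt in both until they coincide. My fallback is a surfactant that passivates better, validated afresh. I will also slide the tubing through several positions with equilibrated sample flowing, to confirm that plug age alone changes nothing.

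For the reaction, age is distance from the tee over measured plug speed. The product fraction α comes from F = (1−α)F_start + αF_product, convolved with the camera's instrument response. I will lock both references with amplitudes normalised to one, assuming hairpin conformers interconvert much faster than they hybridise.

Should systematic residuals appear briefly, I will fit an intermediate fraction β using F = (1−α−β)F_start + β exp(−t/τ) + αF_product, with τ global. Resolution near 10 ps can expose a lifetime around 50 ps. Finally, longer stopped-flow records will help check whether my apparent product includes a bright intermediate.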